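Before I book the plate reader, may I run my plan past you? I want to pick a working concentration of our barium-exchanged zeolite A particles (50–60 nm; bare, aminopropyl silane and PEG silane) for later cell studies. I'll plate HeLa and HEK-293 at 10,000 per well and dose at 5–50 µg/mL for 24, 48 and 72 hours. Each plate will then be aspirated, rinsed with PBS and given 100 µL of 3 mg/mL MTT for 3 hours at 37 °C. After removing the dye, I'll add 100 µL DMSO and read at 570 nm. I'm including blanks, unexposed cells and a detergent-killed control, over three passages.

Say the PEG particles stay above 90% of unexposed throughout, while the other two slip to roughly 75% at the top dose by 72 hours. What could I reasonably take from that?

My first thought is whether leftover particles could shift the absorbance themselves. Assuming 100 µL dosing volumes, the top dose is only about 5 µg per well, and the rinse and dye removal leave less. Barium zeolite A is colourless and has no useful redox activity, so it shouldn't reduce MTT. Its pores are too small for the dye, and a few micrograms of particles could hold very little on their outer surfaces against 300 µg of MTT, especially once DMSO dissolves the formazan. Particles this small also scatter weakly in DMSO, and scattering would push the reading up. I can't get a 25% drop out of any of that.

If the pattern holds across your three passages, then, the bare and aminopropyl particles modestly reduce metabolic activity at 50 µg/mL by 72 hours, through fewer cells or less activity per cell, and the PEG particles are better tolerated. Book the reader. I'd use PEG at up to 50 µg/mL, and the other two at the highest dose that stays above 90% in both lines for your intended exposure.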